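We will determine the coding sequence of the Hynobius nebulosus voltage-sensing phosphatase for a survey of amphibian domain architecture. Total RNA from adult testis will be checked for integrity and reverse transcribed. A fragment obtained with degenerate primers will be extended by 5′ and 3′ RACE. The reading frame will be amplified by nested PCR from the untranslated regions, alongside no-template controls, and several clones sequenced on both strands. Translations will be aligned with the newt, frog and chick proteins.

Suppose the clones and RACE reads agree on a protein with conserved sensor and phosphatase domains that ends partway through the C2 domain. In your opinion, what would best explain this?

The main question is whether the early ending belongs to the RNA or arose during cloning. Nested PCR can introduce a stop codon and pass it to several clones, but the RACE products are amplified separately, and the same error is very unlikely to appear in both. An incomplete cDNA, such as one primed at an internal A-rich stretch, would normally leave a reading frame that simply runs out. Here the frame is recovered using primers in the flanking untranslated regions, so it has a stop codon with sequence beyond it.

The conserved sensor and phosphatase domains support the protein's identity and argue against a long-decayed pseudogene, while the three comparison species establish that a complete C2 domain is the usual arrangement. Genomic sequence would distinguish a stop in an ordinary exon from one introduced by alternative RNA processing.

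The best explanation is that H. nebulosus testis expresses a genuine transcript encoding a voltage-sensing phosphatase with a naturally shortened C2 domain.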